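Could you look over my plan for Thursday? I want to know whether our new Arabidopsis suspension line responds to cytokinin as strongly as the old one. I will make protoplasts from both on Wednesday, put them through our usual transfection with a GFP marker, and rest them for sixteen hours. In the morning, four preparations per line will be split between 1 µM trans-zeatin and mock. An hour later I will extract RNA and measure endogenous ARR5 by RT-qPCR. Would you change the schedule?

Keep your schedule. An overnight rest causes trouble with live ARR5-luciferase readings, where basal light builds up and masks induction. That assay needs a start about six hours after transfection, plus co-expressed ARR2 to enlarge its weak response. You are measuring endogenous RNA, so accumulated luciferase cannot interfere, and these transcripts respond similarly after six or sixteen hours. Harvest as planned, without adding ARR2. Normalise ARR5 to stable reference genes, calculate zeatin-over-mock induction for each preparation, and compare the lines on a log scale.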